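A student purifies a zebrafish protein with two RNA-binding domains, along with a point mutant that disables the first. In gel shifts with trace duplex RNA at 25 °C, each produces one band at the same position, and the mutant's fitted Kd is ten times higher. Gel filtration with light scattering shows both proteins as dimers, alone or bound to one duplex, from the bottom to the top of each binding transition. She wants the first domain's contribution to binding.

Question 1. Under what circumstances would a Kd ratio misrepresent a domain's contribution?

It would do so if the mutation also changed how many proteins assemble on the RNA. Some self-associating proteins form larger, slower complexes when one domain is disabled, even though they bind more weakly. A mass that climbs with protein concentration is the warning sign.

Question 2. Does that concern apply to her protein?

It does not. Both versions remain dimers across their transitions, and each dimer binds one duplex. The comparison requires matching stoichiometry, which two stable dimers satisfy just as well as two monomers. She can use the standard calculation without further experiments.

Question 3. What value should she report, and what does it mean?

She should use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], expressing both constants in dimer concentrations. This gives 0.592 kcal/mol × ln 10, or about 1.4 kcal/mol. Because both subunits carry the mutation, that is the binding energy lost per dimer when its first domains are disabled.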